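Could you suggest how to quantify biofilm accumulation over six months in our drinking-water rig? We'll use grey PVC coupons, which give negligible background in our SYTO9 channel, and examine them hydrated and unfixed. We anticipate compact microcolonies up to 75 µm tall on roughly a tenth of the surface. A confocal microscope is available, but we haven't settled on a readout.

Fluorescence from the plastic is the usual concern, but your low background disposes of it. I'd think instead about that compactness. Reagents work from the outside inward, so sheltered material can escape detection. Gut samples containing the bacterial fibre curli can blot negative after one acid treatment, possibly because debris keeps the acid from releasing its subunits.

Your microcolonies may likewise shelter their inner cells. Even biofilms this slight can show bright rims around dark cores, probably from incomplete dye penetration. Biovolume can then suggest that accumulation has ended while cells increase four- to tenfold.

Cut every coupon in two. Image one part, checking the largest microcolonies in side view each time. Give the other three minutes of sonication in filtered, dechlorinated water, then scrape, rinse and pool. Count cells by flow cytometry and measure intracellular ATP, relying on these for the trend whenever cores are dark.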